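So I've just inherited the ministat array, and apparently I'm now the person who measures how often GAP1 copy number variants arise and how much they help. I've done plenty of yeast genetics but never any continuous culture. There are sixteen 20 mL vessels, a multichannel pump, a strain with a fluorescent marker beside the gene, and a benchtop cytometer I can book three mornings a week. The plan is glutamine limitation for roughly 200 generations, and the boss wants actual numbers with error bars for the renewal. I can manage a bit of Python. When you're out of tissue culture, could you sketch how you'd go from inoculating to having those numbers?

I'd run twelve reporter populations, plus two each of one-copy and two-copy controls marked at neutral loci.

- Practise for a week, calibrating flow by weighing effluent.
- Inoculate from separate colonies into 0.4 mM glutamine medium at 30°C. After overnight growth, pump at 2.4 mL/h, giving 200 generations in 48 days.
- Each cytometer morning, sonicate samples, record 100,000 singlets and normalise fluorescence to forward scatter. Freeze stocks weekly.
- Fit formation rate and fitness per vessel with Python's sbi, simulating the chemostat from inoculation with nutrient-dependent growth, washout and competing beneficial mutations, then bootstrap across vessels for error bars. With advantages near 10%, plausible here, a simpler Wright-Fisher model fits well and gets fitness right, but can overestimate the rate roughly fourfold by mistiming the sweep.
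- Check several clones by qPCR and chemostat competition. That tests copy number and fitness, so report the rate as model-dependent.

Keep spare sterile medium and tubing ready, since contamination and drifting flow are what usually spoil runs.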